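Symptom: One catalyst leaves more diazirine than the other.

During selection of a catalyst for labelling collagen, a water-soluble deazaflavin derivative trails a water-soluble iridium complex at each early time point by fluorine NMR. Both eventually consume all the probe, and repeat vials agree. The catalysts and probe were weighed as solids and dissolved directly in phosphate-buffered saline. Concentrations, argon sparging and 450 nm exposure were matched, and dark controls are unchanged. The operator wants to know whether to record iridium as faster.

Action: Accept the ranking. Deazaflavin can appear falsely slow in DMSO-rich mixtures, because under light it converts DMSO into dimethyl sulfone and degrades more rapidly. These samples were made from solids and buffer, so they contain no DMSO and that explanation cannot apply. No change of solvent is called for. Report the early conversions relative to the dark controls, and record the iridium complex as the faster activator under these conditions. Then continue to the usual confirmation by labelling collagen in aerated buffer.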